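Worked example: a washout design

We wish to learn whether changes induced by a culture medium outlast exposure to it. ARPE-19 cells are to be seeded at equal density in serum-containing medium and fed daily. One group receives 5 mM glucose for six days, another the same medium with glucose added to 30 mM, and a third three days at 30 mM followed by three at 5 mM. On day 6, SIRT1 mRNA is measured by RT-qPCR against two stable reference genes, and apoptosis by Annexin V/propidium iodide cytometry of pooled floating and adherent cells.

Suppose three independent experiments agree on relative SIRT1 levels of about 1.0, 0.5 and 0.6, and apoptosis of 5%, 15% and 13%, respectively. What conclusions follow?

The changes induced by the 30 mM medium outlast exposure to it by at least three days. Cultures returned to 5 mM still have less SIRT1 mRNA and more apoptosis than those never exposed.

SIRT1 is 40% below control after washout, compared with 50% under continuous exposure. Apoptosis is eight percentage points above control, compared with ten. On both measures, the washout group shows about four fifths of the continuous-exposure effect. The small gap between these groups need not represent recovery, since their exposures also differed in length.

Leftover glucose is not a plausible explanation, because daily feeding rapidly dilutes it and intracellular free glucose adjusts much faster than three days. Feeding also removes cells that detached earlier, so the day 6 count mainly reflects recent death. All groups share the same culture age, and pooling floating with adherent cells avoids selectively losing those dying at harvest.

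Adding glucose raises osmolarity by about 25 mOsm/L, and a mannitol group would be needed to attribute the effect specifically to glucose metabolism. Here, however, the question is whether the medium's effects persist, and they do by either route. The design does not test whether low SIRT1 causes the apoptosis.

Thus, three days in high-glucose medium leave both changes evident after an equal time in normal medium.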